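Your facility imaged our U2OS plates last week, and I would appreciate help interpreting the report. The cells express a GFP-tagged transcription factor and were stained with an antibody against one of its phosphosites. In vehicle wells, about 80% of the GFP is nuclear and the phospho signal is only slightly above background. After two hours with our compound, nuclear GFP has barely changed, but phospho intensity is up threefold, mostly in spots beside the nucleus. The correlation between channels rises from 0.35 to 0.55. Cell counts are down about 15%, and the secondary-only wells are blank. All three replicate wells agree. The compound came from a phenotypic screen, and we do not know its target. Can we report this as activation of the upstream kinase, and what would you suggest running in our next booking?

Not yet. The data support a reproducible increase in perinuclear antibody staining. My first suspicion is cross-reactivity with another phosphoprotein, perhaps through stress, given the lower cell count. The spots could also be real, since GFP reports all the tagged protein and the antibody only the modified fraction. If that form is normally short-lived outside the nucleus, a compound that traps it could raise staining with little change in nuclear GFP and none in kinase activity. Phosphatase inhibition could also raise it. Blank secondary-only wells don't validate the primary, and correlation can rise simply because signal climbs above noise.

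In the existing images, check whether GFP is enriched in the spots, and measure phospho relative to GFP separately in nuclei and spots. GFP gathering there would fit trapping, though it wouldn't prove it.

For the next booking, the decisive comparison is vehicle versus compound in cells expressing the alanine mutant of the site, or cells depleted of both tagged and endogenous factor. Endogenous protein can still stain in the alanine line, but spots that persist after depletion are off-target. Include compound-treated wells without antibodies to exclude compound fluorescence, lambda phosphatase after fixation, and a known pathway activator. If space allows, add five doses at 15, 30, 60 and 120 minutes with a viability dye, to see whether the signal precedes toxicity.

Meanwhile, a GFP pull-down blotted with the phospho antibody would test directly whether your factor is modified. If it is, and inhibiting or depleting the candidate kinase blocks the increase, you can report kinase-dependent phosphorylation. A trapped pool would pass both tests too, so claiming activation also needs an activity readout, such as a second substrate.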